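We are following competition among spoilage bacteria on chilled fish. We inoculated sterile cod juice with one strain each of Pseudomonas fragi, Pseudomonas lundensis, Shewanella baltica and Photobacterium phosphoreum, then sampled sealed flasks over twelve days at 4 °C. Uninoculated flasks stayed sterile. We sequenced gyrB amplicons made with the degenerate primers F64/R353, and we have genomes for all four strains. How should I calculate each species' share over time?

Count the gyrB reads for each species and divide by all gyrB reads in the sample. The standard calculation suits your experiment.

These primers need different handling in communities rich in Firmicutes, such as Carnobacterium, Leuconostoc or Brochothrix. Those organisms often give more reads from the paralogue parE than from gyrB, and both genes must be summed to avoid severalfold undercounts. Your four strains are all Proteobacteria, which yield only gyrB with this primer pair, and the medium was sterile. You therefore have no second product to add.

1. Extract gyrB from each of your four genomes, trim it to the amplified region, and label it by species. Confirm that the two Pseudomonas sequences can be distinguished.
2. Remove primers, filter by quality, merge the read pairs, denoise and remove chimeras as you normally would.
3. Assign the resulting variants to your references. Because you have the genomes of the actual strains, expect exact or nearly exact matches. Choose a cutoff that separates your closest pair, and identify any abundant unmatched sequence before setting it aside.
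4. For each flask and day, calculate species share = that species' gyrB reads / total gyrB reads. Plot replicate flasks individually so that their variation is visible.
5. Process a mock community containing known amounts of the four strains alongside the samples. Degenerate primers can favour some templates, and this will show whether any of your species is consistently overrepresented or underrepresented.
6. Check a subset of samples by genus-level 16S profiling or species-specific qPCR. For qPCR, multiply each share by the total bacterial load, regress that value against the qPCR estimate on log scales, and examine the residuals for each species.

Report the shares as semiquantitative. Show total loads beside them, because a species can lose share while its population is still growing.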